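A bacterial pellet, rolled gently in its tube, may be slow to disperse because a surface protein holds the cells together. Yet the same strain can look ordinary in a settling test, where cells must also find each other in suspension and build sinking clumps. An assay that asks for more than the property of interest will underestimate how often that property occurs.

**Worked case**

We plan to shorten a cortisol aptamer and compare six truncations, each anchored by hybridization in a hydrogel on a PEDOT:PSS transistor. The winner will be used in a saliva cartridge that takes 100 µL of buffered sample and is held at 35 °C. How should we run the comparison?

The transistor also asks for two things. Binding is the equivalent of cohesion, while the equivalent of clumping is probably compaction or extension of the DNA layer, cortisol itself being neutral. A truncation that rests in its binding shape could thus be mistaken for one whose binding site has been cut away.

It is a particular property of these sensors that temperature can cancel or reverse the response without abolishing binding. Titrate each truncation in triplicate at several temperatures from 18 to 37 °C, beside a nonbinding control. Fit the output change S against concentration c as S = Smax·c/(K + c), letting the maximum response Smax take either sign. Choose a reproducible responder at 35 °C, and use only the Smax and apparent dissociation constant K measured there in buffered saliva.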